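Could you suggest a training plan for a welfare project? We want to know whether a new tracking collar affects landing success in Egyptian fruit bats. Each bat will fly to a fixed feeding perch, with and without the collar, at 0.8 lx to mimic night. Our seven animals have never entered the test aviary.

Begin with the aviary lit to about 28 lx. Newcomers started at your night level may fail to learn where the perch is, leaving you no baseline, although they can land there once it is familiar. They probably learn the layout by sight.

When a bat achieves 80% success on two consecutive days, drop to 0.8 lx, keep the layout identical, and retrain to the same standard. Compare collar conditions only after that second pass. The evidence is sparse, so let each animal's scores decide when it advances.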